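A western blot antibody is supposed to reveal its protein wherever it is present. One listed against a domain common to the splice forms of fly Mmp1 nevertheless misses one form, probably because it really binds a variable stretch just outside that domain.

Live-cell actin dyes can also disappoint. FastAct lights up the archaeon Lokiarchaeum, but its relative FastAct_X leaves the same cells nearly dark, probably through weaker affinity for their unusual actin. In both cases, the label promises a whole category and the reagent sees part of it.

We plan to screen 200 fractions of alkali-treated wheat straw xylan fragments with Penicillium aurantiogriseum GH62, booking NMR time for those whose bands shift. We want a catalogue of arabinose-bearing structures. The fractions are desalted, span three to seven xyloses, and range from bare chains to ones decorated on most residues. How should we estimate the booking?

This screen also trusts one reagent to find a whole category. GH62 stands where the antibody or dye stood, and heavily decorated chains may be the unseen variants. We would book too little time and omit clustered structures from the catalogue.

Arabinose can survive long, generous GH62 digestion if an adjacent xylose holds arabinose or methylglucuronic acid, yet still yield to GH51. Experience elsewhere is mixed, so begin with controls.

1. Test both enzymes on known isolated and adjacent substitutions, using GH62 at 2 μM for 24 hours at 21 °C.
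2. Digest separate aliquots of each fraction with each enzyme, beside an undigested aliquot.
3. Mark fractions shifted only by GH51 as probably crowded.
4. Book NMR time for fractions shifted by either enzyme.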